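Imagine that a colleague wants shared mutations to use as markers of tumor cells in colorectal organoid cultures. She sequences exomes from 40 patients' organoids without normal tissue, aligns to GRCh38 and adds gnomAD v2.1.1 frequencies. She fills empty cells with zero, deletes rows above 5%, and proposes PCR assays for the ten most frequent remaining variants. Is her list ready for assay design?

Taken as it stands, her list could present inherited alleles as tumor markers, and those assays would also detect the patient's normal cells. Older gnomAD annotations can miss very common alleles in tumor-only GRCh38 exomes, so unpaired organoids are at risk too. Filling blanks with zero disguises any such gaps, and sorting by recurrence favors whatever common alleles slip through.

She should return to the full calls, normalize them and add v4.0 or later, with blanks preserved. A variant should be set aside if it exceeds 5% in the matching ancestry in gnomAD exomes or genomes, ExAC, 1000 Genomes or a regional panel, unless it is a known somatic hotspot. Tags should replace deletion, since the extra removals need not all be germline.

Comparing the two annotations will show whether her ten choices are affected. Newly removed variants that pass quality checks and are common in genomes should leave the list, while those common only in exomes need review as possible artifacts. She should postpone assay design until she has reranked and looked up the leading survivors.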